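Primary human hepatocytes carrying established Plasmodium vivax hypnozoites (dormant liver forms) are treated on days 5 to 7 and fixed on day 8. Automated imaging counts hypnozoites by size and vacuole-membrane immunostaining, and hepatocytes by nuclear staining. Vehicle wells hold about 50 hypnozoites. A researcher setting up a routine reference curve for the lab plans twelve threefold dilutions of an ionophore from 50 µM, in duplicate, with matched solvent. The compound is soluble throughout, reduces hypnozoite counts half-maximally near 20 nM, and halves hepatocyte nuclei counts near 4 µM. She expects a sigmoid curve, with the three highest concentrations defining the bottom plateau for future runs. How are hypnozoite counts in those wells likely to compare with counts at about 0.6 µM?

My dilution series runs 50, 16.7, 5.6, 1.9 and 0.62 µM at the top. At 0.62 µM I am about thirtyfold above the half-maximal concentration, so a unit slope leaves one or two of the 50 hypnozoites, with most hepatocytes intact. The three highest wells all exceed the 4 µM that halves the nuclei count.

For those wells to extend the plateau, the drug must stay dissolved, the solvent must be comparable, and killed parasites must stop being counted. The first two are given. The third I have only assumed from calling this a killing curve. The imaging actually detects a small object with a stained vacuole membrane, which need not be alive.

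So what makes that object disappear by day 8? A dormant parasite cannot reveal drug action by failing to grow. It has to be dismantled, and I expect that to depend largely on a functioning hepatocyte and its lysosomes. At 0.6 µM the host can probably do this. At many micromolar, an ionophore is likely to collapse lysosomal gradients and disable the host quickly, leaving dead but stainable parasites in place.

Could detachment remove them anyway? It will remove some, but with a unit slope roughly 40%, 20% and 7% of nuclei remain at 5.6, 16.7 and 50 µM. Without clearance, that would leave about 20, 10 and 4 hypnozoites. These are rough figures, and complete stripping of the monolayer would give zero, but even partial persistence could exceed one or two.

I therefore expect counts in the top wells to be higher than at 0.6 µM, giving a rebound that may fall again as cells detach and would not indicate parasite survival. I would exclude those three concentrations from the plateau and anchor it near 0.6 µM, where nuclei counts should remain close to vehicle.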